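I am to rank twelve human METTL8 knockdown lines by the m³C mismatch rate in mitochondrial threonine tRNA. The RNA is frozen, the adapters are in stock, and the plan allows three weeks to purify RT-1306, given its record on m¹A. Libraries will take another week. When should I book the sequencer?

Most of this timetable goes on obtaining a tool proven against a different target. Selection improves what is selected for, and the advantage need not extend even to similar problems.

RT-1306 was evolved for m¹A, while my lines differ in m³C. I could spend three weeks and gain no signal.

In fact, ordinary ProtoScript II reads through m³C despite its M-MuLV ancestry, and gives slightly more mutations than RT-1306. Nobody knows why, and that small lead may depend on sequence and buffer, but it leaves me no reason to wait. I will drop the purification and use ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT, for an hour at 42 °C followed by 16 hours at 35 °C. With the parental line included as my reference, I can book for about a week after starting.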